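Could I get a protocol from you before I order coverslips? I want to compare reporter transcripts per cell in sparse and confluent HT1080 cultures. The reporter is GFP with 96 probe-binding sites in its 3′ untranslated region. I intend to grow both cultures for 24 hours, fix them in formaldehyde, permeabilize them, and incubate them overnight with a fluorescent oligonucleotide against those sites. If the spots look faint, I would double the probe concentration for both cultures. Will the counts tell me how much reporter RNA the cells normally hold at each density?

A probe can change how much RNA a cell makes or keeps only if it is present while the cell is alive. That matters in live imaging of this very reporter. In HT1080 cells, electroporating ratiometric beacons, which are fluorescent probes for counting RNA in living cells, at 1.6–4.8 µM raises reporter mRNA and protein at 24 hours.

Your cells will meet the probe after formaldehyde has stopped transcription and normal RNA turnover. You are doing ordinary single-molecule fluorescence in situ hybridization (FISH), and neither an overnight incubation nor a doubled concentration can raise expression. The usual procedure applies.

1. Grow sparse and confluent cultures in independent replicates. Include parental cells without the reporter, as you normally would to judge background.

2. Rinse and fix all coverslips in the same way, then permeabilize them. Use RNase-free solutions so that the RNA survives handling.

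3. Hybridize overnight in a dark, humid chamber, with one probe concentration for every sample. If you need more signal, raise it for all of them, keeping the background low enough for spots to stand out.

4. Wash away unbound probe, stain the nuclei and mount the coverslips.

5. Collect image stacks through the full depth of the cells with constant exposure settings. Crowded cells can be taller than sparse ones, so set the stack limits generously.

6. Outline each cell and detect spots in three dimensions, using a threshold that leaves the parental cells nearly empty. Treat bright nuclear transcription sites separately, since each can contain several transcripts.

7. Calculate the mean count per cell for each culture, and compare the densities using cultures as the replicates.

The spots represent RNA that was already there at the moment of fixation. Order the coverslips, run the experiment as planned, and report the counts as the reporter's abundance at each density.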